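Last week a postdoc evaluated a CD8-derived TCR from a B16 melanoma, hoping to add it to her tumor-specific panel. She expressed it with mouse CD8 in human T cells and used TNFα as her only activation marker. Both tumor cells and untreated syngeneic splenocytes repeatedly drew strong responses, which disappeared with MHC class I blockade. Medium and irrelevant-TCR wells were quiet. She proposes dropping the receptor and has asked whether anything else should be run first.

Remove the receptor from the tumor-specific panel, as she proposes, and record it as reactive to normal splenocytes. Her existing measurements support that decision.

TNFα misleads when a weak or absent response to normal cells is used to clear a TCR. In that situation, limited antigen may produce degranulation with little cytokine, and CD107a must be measured before the receptor passes. Here the splenocytes already elicit strong TNFα, so there is no hidden response to uncover. Either marker is enough to establish self-reactivity, and no CD107a result would restore this candidate.

Her controls also address the usual alternatives. Quiet medium wells argue against spontaneous activation, the irrelevant receptors argue against a general response of human cells to mouse spleen, and blockade ties the signal to MHC class I.

She should file the background-subtracted values with the blocking data and move to the next candidate. The record should stop short of calling the receptor toxic, because recognition in culture does not establish tissue damage in a mouse.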